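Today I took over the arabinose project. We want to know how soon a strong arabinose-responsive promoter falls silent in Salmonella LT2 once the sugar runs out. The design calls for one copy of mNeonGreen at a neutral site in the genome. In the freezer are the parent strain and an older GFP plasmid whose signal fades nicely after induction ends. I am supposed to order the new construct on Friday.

The usual shortcut is to borrow a degradation tag that works on a plasmid, typically AAV, and its flaw is that the performance does not carry over to one genomic copy. Proteases probably remove the scarcer protein before it becomes fluorescent, so a correctly built strain can be completely dark. Switching to mNeonGreen adds to the risk, since tags hit it especially hard.

Friday's order will therefore be mNeonGreen with the milder ASV tag, plus an untagged version for the same site. ASV should leave over half the signal and already give a half-life of around an hour. I would only try AAV alongside it.

Results elsewhere are inconsistent, which makes calibration necessary. After confirming intact ClpXP and antibiotic sensitivity, I will halt translation with chloramphenicol and spectinomycin and read at ten-minute intervals for three hours. I will subtract the parent's background, normalize to optical density, and time the halving of the tagged-to-untagged ratio. I will repeat this for each relevant growth phase and use a deliberate arabinose washout to confirm that the reporter follows shutoff.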